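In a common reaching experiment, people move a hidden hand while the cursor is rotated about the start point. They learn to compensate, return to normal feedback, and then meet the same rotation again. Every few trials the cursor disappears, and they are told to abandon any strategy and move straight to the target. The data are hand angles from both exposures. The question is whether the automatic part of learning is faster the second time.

Compare the exposures using aim reports or clamped feedback, so that nobody has to switch strategy between trials.

The reason follows from how a reach is produced. On training trials, hand = implicit + aim. On a probe, imperfect switching leaves a fraction λ of the aim, so probe = implicit + λ × aim. Subtracting exposures gives

Δprobe ≈ Δimplicit + λ × Δaim.

People discover a strategy slowly but recall it quickly, making Δaim large early on, even with identical schedules. If Δaim were 20° and λ were 0.2, a 2° implicit loss would look like a 2° gain. Leakage is inferred from disagreement between methods, so check your task against a clamped version.

1. Remove the switching. Collect intended aim before every reach in both exposures and compute implicit = hand − reported aim. More cleanly, fix the cursor path 15° off target for 80–100 four-target cycles, explain that it is independent of the hand, and have people ignore it and reach straight.
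2. Finish each exposure with about ten no-feedback cycles aimed at the target. Match the preceding pauses, since a minute costs roughly a quarter of the adaptation.
3. Remove residual learning. After a rotation, give at least as many normal-feedback cycles as learning cycles. After a clamp, reverse it until median hand angle stays within 5° for six cycles, then give at least thirty normal cycles. Check for rebound after one-minute breaks.
4. Add a first-exposure control with matched normal-feedback practice. Washout feedback itself lowers later adaptation by a few degrees, so judge any decline against this control.
5. Predefine windows, such as cycles 3–7 and the last ten. Use two-sided tests, and compare whole curves by cluster permutation.
6. Under a clamp, confirm steady reaction times, aftereffects near late-learning levels, and no reported re-aiming.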